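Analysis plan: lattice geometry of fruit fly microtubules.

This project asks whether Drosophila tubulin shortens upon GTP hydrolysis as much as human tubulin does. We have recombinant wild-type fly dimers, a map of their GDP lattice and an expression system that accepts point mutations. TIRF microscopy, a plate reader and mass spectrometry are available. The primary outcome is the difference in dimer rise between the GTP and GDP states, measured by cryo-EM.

A rise measurement comes from averaging many lattice segments, so GTP-state data must come from polymer in which hydrolysis is blocked. The blocking mutation then sits in every dimer, where the lattice probably magnifies its effects. In human tubulin, even the conservative αE254Q grows and nucleates too fast, curves, and yields about half the likely expansion. Used alone here, it could create a false species difference.

We will therefore blend the fly equivalents of αE254Q and αE254N, starting at 2 µM Q and 8 µM N with 1 mM GTP. That ratio is established only for human α1B/βIII, so we will determine ours as follows.

1. We will image seeded growth at 10 µM total tubulin with 40 nM fluorescent EB3, using 0, 5, 10, 15, 20, 25, 30 and 100% Q alongside isotype-matched wild type.
2. We will fit plus-end speed against Q fraction with a saturating exponential. The selected blend must match wild-type speed and give straight, evenly decorated microtubules. This choice governs everything downstream.
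3. We will vary concentration C, fit v = (8 nm/13)(kon·C − koff), and compare kon with that of fly wild type.
4. We will test untuned properties against wild type. These are persistence length, protofilament number in glycerol-free buffer, and nucleation, scored as the slope of inverse time to 10% of maximum turbidity against concentration. A blend that fails will not count as validated.
5. We will measure the incorporated ratio by mass spectrometry of pellets, calibrated with known mixtures.
6. We will reconstruct 13-protofilament microtubules without imposed symmetry and subtract the matching GDP rise. Grids will contain no EB3, because it reshapes the lattice and conceals differences between mimics.

We will compare the outcome with the roughly 2% expansion of the human blend, stating that both values describe mimics and that no high-resolution native cap structure exists.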